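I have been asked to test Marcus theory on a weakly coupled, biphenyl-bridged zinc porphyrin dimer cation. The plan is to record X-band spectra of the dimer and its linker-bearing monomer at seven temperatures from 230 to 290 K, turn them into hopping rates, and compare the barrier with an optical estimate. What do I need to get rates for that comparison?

Most people would exchange four nitrogens per site, reassured that halved couplings and monomer widths reproduce the room-temperature spectrum. Yet that exchange model can fit poorly, even for the monomer, and my barrier rests on these line shapes.

I need the unresolved protons too. I'll record frozen-solution ¹H ENDOR of both compounds and simulate it with distributed point-dipole tensors. DFT overloads the linker with spin, so I'll keep its pattern within each fragment and fit the porphyrin's share. The five largest isotropic proton couplings then exchange alongside nitrogen. At each temperature I can take the residual width from the monomer, using the same couplings at 10⁻¹⁰ MHz, and fit only the dimer's rate. Near-infrared bands will check localization, and I'll discard temperatures where a similarly sized delocalized dimer broadens.

If the residuals shrink, I can safely write, "Explicit protons improve the simulations." Writing "the rates are therefore more accurate" would overreach, as would blaming neglected proton modulation when missing static broadening could be responsible. I'll test Marcus theory with the proton-inclusive rates and name the model behind them.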